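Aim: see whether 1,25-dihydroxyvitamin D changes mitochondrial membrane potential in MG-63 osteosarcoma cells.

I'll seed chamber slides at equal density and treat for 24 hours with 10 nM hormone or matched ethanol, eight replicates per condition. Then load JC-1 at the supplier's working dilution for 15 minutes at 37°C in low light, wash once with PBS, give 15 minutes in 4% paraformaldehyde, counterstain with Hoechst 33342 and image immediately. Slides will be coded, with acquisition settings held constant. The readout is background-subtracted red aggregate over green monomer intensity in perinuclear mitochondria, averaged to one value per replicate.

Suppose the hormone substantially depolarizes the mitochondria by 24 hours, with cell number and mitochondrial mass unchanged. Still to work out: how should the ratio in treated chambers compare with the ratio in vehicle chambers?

Your readout depends on JC-1 being held in mitochondria by their potential. At equilibrium, each 60 mV or so gives tenfold accumulation, so a drop from roughly 160 to 100 mV would cut enrichment from about 400-fold to 40-fold. Red aggregates form at high concentration and dissolve as it falls, so the ratio keeps no permanent record of the potential during loading.

One concern is whether loading leaves the dye responsive. Fifteen minutes may fall short of equilibrium, but it is within the usual 15 to 30 minutes. Uptake would have to be so poor that even vehicle cells formed few aggregates, which is unlikely in a monolayer at the working dilution. While alive, your treated cells should have the lower ratio.

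The paraformaldehyde is a much larger problem. It stops respiration and makes membranes leaky, collapsing the potential within roughly seconds to minutes. The hormone might remove several tens of millivolts, whereas fixation removes essentially all of it in both groups. JC-1 has no aldehyde-reactive group to anchor it, and it redistributes over minutes, compared with the roughly 20 to 30 minutes you will spend fixing and counterstaining. Imaging immediately afterwards is too late. Some red may linger, but it will largely reflect dye retention and handling time.

I would therefore expect similarly low ratios in treated and vehicle chambers, with mostly diffuse green fluorescence, despite real depolarization. Any residual difference would be unreliable. Omit fixation, add Hoechst during loading, and image live in warm medium at 37°C, staggering chambers to match the time since washing. Include an FCCP or CCCP control to confirm that the ratio falls on depolarization. Measured that way, the treated chambers should show a clearly lower ratio than vehicle.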